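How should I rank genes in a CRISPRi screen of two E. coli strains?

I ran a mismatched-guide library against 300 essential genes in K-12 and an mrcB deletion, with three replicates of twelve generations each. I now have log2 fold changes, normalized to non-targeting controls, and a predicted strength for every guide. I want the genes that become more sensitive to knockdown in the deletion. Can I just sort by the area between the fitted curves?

Also compute f_deletion(0) − f_parent(0), the fitted fitness difference at zero predicted strength, for every gene. Leave the intercepts free when fitting. Negative values mean greater sensitivity in the deletion.

Genes that are already very sensitive bottom out in both strains with most guides. Only their weakest guides can reveal a worsening, so their area stays small.

Bootstrap both scores, including replicate variation, and report the union of genes whose 95% interval excludes zero on either. Support for the extra score is still limited, so confirm important hits with several weak guides individually.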